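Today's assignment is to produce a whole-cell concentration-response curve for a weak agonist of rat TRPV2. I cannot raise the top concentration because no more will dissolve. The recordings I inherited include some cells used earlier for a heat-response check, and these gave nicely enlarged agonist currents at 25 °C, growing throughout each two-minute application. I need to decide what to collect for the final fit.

The currents were still growing when the applications ended. Heat has evidently sensitized those cells, but their endpoints aren't steady-state responses, and fitting them would give me an EC50 that depends on my timer. I need to keep the sensitization and also record warm. Warming unprimed cells would gain me little amplitude.

I'll use calcium-free solutions and a fresh coverslip for each recording. At −70 mV, before any agonist, I'll run one 5 °C/s ramp to about 60 °C and watch for activation around 55 °C. From then on, the perfusate stays at a subthreshold 42 °C. Once the baseline is quiet, I'll work upward through the concentrations, moving on only when the current stops changing.

After subtracting that baseline, I'll fit the Hill equation and label the EC50 as apparent, for primed channels at 42 °C. If the upper end remains steep, I'll leave it unresolved. The basis for this temperature is slim, so I'll verify settling myself and give vehicle and untransfected controls the same heating.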